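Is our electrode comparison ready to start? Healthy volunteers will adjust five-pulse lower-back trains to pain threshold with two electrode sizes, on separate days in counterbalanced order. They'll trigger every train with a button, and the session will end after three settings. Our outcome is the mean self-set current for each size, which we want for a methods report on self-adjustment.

Practice might favour whichever electrode comes second, but your counterbalancing covers that. Self-adjustment itself gave me pause, because a level chosen by its recipient can hurt more when later imposed. Lost control, surprise or sensitization from interleaved painful trials is probably responsible. In conditioning experiments, the increase can defeat both a below-threshold target and a shorter train, however regularly people recalibrate.

That requires a transfer from self-delivery to some other test condition, and you have none. Your volunteers trigger every train, nothing stronger is interleaved by a computer, and the setting is itself the result you want.

Go ahead as planned. Have them aim for threshold itself, keep all five pulses, and average the three settings for each electrode. Compare sizes within participants and report the values as self-adjusted thresholds, with no downward correction.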